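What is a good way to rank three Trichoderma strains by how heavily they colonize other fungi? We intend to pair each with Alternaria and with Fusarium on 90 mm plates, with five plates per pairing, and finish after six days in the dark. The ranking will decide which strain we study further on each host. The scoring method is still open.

"How heavily" asks about the contents of something three-dimensional, only one face of which is on show. Judging by that face omits whatever is buried and counts thin and thick layers alike. The omission also needn't be constant between samples.

In your plates, Trichoderma may climb over Alternaria yet first enter Fusarium from below, along the agar, and strains can differ in density over identical areas. Coverage could therefore produce a false tie, or lead you to drop your best colonizer. There is no general factor that corrects it.

Count Trichoderma DNA in the entire host colony. Take everything within its outline, from the overlying mycelium to the bottom layer, and weigh, freeze and homogenize each plate's material separately. Extract a weighed portion and run absolute qPCR with Trichoderma-specific primers, using a target with the same copy number in all three strains. Convert to copies per colony, because Trichoderma's share of the DNA also rises when the host merely declines. Rank the strains by mean log10 copies, separately for each host.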